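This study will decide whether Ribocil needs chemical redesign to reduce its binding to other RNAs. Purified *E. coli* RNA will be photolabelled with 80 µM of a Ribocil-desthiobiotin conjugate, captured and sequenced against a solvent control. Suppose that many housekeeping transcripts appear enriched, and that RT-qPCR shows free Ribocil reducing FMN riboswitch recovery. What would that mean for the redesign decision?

That outcome will not be taken as evidence that Ribocil is promiscuous. A conjugate tagged before irradiation can recover substantial unrelated RNA independently of its ligand and still show normal riboswitch competition. A solvent control cannot separate this from off-target binding.

We will instead crosslink a diazirine-alkyne probe, precipitate, click on the tag, reprecipitate and capture. This full sequence offers two- to threefold better RT-qPCR selectivity in this system, with residual background. Only transcripts reproducibly enriched over an identically processed, equally dosed ligand-free probe will count towards the case for redesign.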